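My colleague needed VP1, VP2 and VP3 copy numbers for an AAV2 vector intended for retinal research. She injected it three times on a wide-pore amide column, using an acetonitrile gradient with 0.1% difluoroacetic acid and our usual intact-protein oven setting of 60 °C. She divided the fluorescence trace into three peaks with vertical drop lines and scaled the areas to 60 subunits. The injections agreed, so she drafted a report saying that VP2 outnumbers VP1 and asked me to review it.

The report should wait for a rerun at 25 °C. In amide-HILIC, heating weakens retention and lets VP1 run into VP2. A drop line then assigns some VP1 fluorescence to VP2, which can roughly halve their ratio and put the wrong protein ahead. Her replicates cannot expose this, because each injection repeats the same misallocation.

She should inject the same vial at 25, 45 and 60 °C with a shallow gradient, then select the temperature that best separates the pair with acceptable recovery and carryover. If cooling raises VP1 and lowers VP2 while their total holds steady, overlap is indicated. This check is worthwhile because support for 25 °C is still narrow.

Her calculation also needs a smaller repair. She should divide each area by that protein's tryptophan count before scaling the total to 60. That adjusts approximately for brightness, but cannot recover misassigned area.

Finally, she should compare the result with deconvoluted intact MS. If the peaks remain merged and no independent check is available, the report should give VP1 plus VP2 as one figure.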